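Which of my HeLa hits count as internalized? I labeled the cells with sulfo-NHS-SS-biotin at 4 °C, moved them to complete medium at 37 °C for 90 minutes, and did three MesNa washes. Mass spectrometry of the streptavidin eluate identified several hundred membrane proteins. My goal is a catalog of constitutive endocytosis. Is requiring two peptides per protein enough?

Two peptides support a protein's identity but cannot tell you its location. A little surface biotin survives MesNa and reaches the same beads. In HeLa cells, expect anything from below 0.1% to around 2%, so you need your own figure.

Add labeled cells that are stripped without ever being warmed. Using fluorescent streptavidin on fixed, permeabilized cells, express their flow cytometry signal as a fraction r of unstripped cells. The extra fraction in warmed, stripped cells estimates f. Contamination is then r(1 − f) / [f + r(1 − f)], which reaches about half when both values are 2%.

If that would compromise your catalog, repeat with a block after stripping and quenching. Keep intact cells cold in 25–50 µg/mL free streptavidin, in PBS with 1% BSA, for half an hour. Rinse five times, because carryover would occupy internal biotin once cells are lysed. Take the never-warmed sample through identical processing, deduct its area from each peptide, and accept only proteins well above it.

This may not work everywhere, as labs report differing results. Adjust the dose until your control resembles unlabeled cells and intracellular staining is unchanged.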